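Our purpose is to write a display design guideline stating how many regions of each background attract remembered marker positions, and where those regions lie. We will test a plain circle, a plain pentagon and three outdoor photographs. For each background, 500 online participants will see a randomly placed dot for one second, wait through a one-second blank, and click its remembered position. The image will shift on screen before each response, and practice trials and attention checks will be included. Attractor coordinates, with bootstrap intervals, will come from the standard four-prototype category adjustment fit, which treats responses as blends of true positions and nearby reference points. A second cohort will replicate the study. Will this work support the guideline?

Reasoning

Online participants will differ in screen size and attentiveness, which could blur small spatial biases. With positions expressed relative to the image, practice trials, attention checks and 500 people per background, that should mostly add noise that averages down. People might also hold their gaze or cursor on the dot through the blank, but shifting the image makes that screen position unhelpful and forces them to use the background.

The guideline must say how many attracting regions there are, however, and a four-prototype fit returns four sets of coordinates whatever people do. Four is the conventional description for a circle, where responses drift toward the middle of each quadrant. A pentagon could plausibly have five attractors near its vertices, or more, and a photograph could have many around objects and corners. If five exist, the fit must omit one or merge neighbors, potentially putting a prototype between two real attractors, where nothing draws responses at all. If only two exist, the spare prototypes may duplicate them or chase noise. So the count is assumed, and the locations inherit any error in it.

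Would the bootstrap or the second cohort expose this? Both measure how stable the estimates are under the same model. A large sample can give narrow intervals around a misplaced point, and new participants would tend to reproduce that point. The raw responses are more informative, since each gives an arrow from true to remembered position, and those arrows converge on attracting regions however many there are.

But are there enough arrows to see that convergence? With twenty candidate regions, there would be only about 25 noisy responses for each, spread over its surroundings. Letting the number of prototypes vary could then favor a small count simply because the data cannot resolve more. It would also reduce an elongated region to a point. Even the conventional four for the circle could be a coarse summary of finer structure.

Small shared biases can be amplified by passing each remembered position to a new participant as the next dot. Over successive reproductions, points should collect in attracting regions without anyone specifying their number.

I am confident the guideline needs a different measurement. Start around 500 random chains on each background, continue for about 20 generations, extending them if the pattern is still changing, and describe the whole resulting density. Count only regions that persist across split halves and reasonable smoothing choices. Give designers the viewing time and smoothing alongside each count, since a briefer glance or a coarser map may yield fewer regions.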